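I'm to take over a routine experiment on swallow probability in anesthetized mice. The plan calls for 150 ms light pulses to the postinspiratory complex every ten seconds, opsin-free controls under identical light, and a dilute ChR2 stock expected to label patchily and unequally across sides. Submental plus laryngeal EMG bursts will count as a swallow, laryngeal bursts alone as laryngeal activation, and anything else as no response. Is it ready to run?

The obvious objection is that light or heat alone might evoke activity, but the opsin-free controls will show that. What bothers me is that the categories assume a weakly triggered program can only lose pieces. When just some of the cells feeding a coordinator are recruited, the pieces may all survive while their timing falls apart.

Our dilute stock sets up that partial recruitment, and our rule never looks at timing. Thin, unequal expression can leave the submental burst in place but put the laryngeal peak ahead of it, with activity that fits inside the pulse and stretches as the pulse does. Possibly the swallow generator never fully engages. The evidence is slim, but each such event would enter our swallow column, making the worst injections look successful. With only one pulse length, I couldn't see the stretching either.

So it needs changes first. I'll begin each mouse with water swallows, then deliver 25 pulses each at 40, 80, 120, 160 and 200 ms, spread across the respiratory cycle. I'll calculate laryngeal minus submental peak time, and fit burst duration against pulse duration for each animal and pattern. To count as a swallow, a response must have a positive lag, outlast the short pulses and show a nearly flat fit. Clear two-channel bursts with a negative lag and a rising fit will go into a new, fourth column for atypical mixed responses, and I'll report those mice separately.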